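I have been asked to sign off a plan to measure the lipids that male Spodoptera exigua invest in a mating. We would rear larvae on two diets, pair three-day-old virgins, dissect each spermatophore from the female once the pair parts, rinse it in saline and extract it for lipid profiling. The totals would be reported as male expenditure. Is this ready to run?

I keep returning to the word "expenditure". We would be charging everything in the sample to one animal, although it was assembled inside another. Material formed against someone else's tissues can retain their secretions, and rinsing may not remove them. Here, female lipids could raise the apparent male investment by an unknown amount. Subtracting a virgin female profile could also remove lipids that both sexes make.

I might have assumed that stopping the mating would leave half a spermatophore, but in this species the male finishes it without her. So I will time coupling, ease the pair apart at five minutes, keep him alive in a clean container, and collect the spermatophore when it is complete. I will snap-freeze it promptly, since cleavage of at least one protein still occurs, pointing to his own proteases, and other enzymes might be active too. Its lipid content is untested, so before the main run I will compare a few pilot specimens with natural spermatophores and virgin tracts of both sexes.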